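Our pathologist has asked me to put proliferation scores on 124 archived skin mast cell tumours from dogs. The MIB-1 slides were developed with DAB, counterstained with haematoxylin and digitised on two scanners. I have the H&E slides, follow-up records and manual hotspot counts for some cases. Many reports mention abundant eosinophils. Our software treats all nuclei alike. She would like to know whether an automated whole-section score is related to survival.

I should grade nuclei by intensity and use strongly positive nuclei per mm² of tumour as the main score. My instinct was that eosinophils, being nondividing, would just pad the denominator. But granulocytes often pick up a nonspecific tan, and reactive stroma labels too. Most of these tumours cycle slowly, so bystanders can easily score positive more often than mast cells and drive the percentage up. Switching to all positives per mm² would keep every false positive.

First I'll draw around each entire tumour, cutting out ulceration, adnexa, big vessels and lymphoid aggregates. From the H&E, I'll record inflammatory cells relative to tumour cells: negligible below 1%, mild at 1–10% and marked above 10%.

Next I'll take mean DAB from the middle of each nucleus, to avoid edge signal. With 0 darkest on the 0–255 scale, my provisional bins are strong under 70, moderate 70–120, weak 120–170 and negative beyond that. Since OD = log10(255/value), strong is above roughly 0.56, though I must check our program's scale.

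Calibration deserves most of my time. On the most inflamed slides, I'll shift the limits until identifiable granulocytes drop out of the strong bin while obvious tumour positives survive. I'll compare both scanners and any protocol changes before locking them. If our granulocytes are plain blue, dilution is the issue after all, and I gain less.

Then I'll divide strong counts by outlined area, exporting every bin and percent positive alongside, because some pale nuclei really are proliferating tumour. I'll review overlays in eosinophil-heavy patches, compare with the manual counts, label markedly inflamed cases unreliable and run everything again without them.

I can't call this tumour-specific without KIT and Ki-67 double labelling. Its link to survival is still exploratory, and I mustn't borrow hotspot cutoffs for a whole-section score.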